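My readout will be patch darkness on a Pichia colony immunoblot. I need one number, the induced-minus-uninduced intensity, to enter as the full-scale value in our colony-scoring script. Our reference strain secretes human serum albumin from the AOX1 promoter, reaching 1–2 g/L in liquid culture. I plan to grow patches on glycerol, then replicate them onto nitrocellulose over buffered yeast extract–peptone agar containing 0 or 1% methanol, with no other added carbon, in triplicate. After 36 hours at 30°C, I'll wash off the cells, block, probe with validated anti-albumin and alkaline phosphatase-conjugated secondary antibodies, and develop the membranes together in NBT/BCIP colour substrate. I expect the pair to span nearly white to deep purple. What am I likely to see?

For this difference to serve as full scale, I need the induced patch to be dark, the uninduced patch to be pale, and darkness to track albumin between them. The first looks safe with a strain secreting 1–2 g/L on an ordinary methanol dose. Validated antibodies address specificity, and developing together removes timing differences. The pale end, though, rests only on my calling the 0% plate "uninduced".

Is AOX1 actually off there? Glycerol represses it, but I leave the glycerol behind at transfer, and any carryover should soon be consumed. The cells then live on yeast extract and peptone, with amino acids for making protein and little to repress the promoter. I should expect derepressed expression, perhaps a percent or a few of the methanol-induced level. Methanol vapour from neighbouring plates could add to that, but separating them wouldn't restore repression.

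Would so little show? If a liquid culture holds a few hundred grams of wet cells per litre, my titre implies several micrograms of albumin per milligram of cells. A patch of a few milligrams might therefore secrete around 10 µg when induced. One percent of that is 100 ng, and allowing another tenfold for poorer growth and incomplete capture still leaves 10 ng. Alkaline phosphatase with NBT/BCIP can reveal a nanogram or less in a small spot. The membrane collects protein for all 36 hours, and washing off the cells leaves it in place.

Meanwhile, micrograms in the induced patch should push the colour to its ceiling, so even a hundredfold difference in secretion could look modest. Shorter development would lighten the uninduced patch, but wouldn't undo saturation of antibody binding on the induced one. Triplicates would simply reproduce the compression.

I am therefore likely to see two purple patches, possibly similarly dark, with a difference too small to represent full scale. Entering it would inflate colony scores and magnify noise.

I'll make the low reference a repressed one, using the same strain on methanol-free agar with ample glucose, and moving the membrane to fresh agar partway through so that the glucose doesn't run out. I'll also spot an albumin dilution series alongside, and enter the induced-minus-repressed value only if the induced patch falls where darkness still rises with amount.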